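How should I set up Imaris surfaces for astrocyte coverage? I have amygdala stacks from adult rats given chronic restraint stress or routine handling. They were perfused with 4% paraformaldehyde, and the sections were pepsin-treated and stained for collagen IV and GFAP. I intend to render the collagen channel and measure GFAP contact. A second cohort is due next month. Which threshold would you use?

No threshold will give you the whole vessel tree. In rat tissue prepared this way, the stretches with the most GFAP often have faint or absent collagen IV signal, controls included. Your rendering would skip them.

If you miss a fraction f of the surface, true coverage is (1 − f) × visible coverage + f × missed coverage. Hypothetically, skipping a quarter that is 80% covered, with the rest at 40%, makes 50% read as 40%. The real error is unmeasured and could vary with stress.

For next month's cohort, render vessels solely from an independent label, then measure the percentage of surface within a fixed distance of GFAP. Pilot it for continuity through dense wrapping, and compare GFAP against normally fixed tissue. Sparse mouse evidence suggests that tomato lectin labels incompletely and fluorescent gelatin can lower GFAP-positive area. Keep collagen in the panel to see what it misses.

Report your existing stacks as coverage of collagen-positive segments only. Don't bridge gaps with GFAP or interpret them as lost basement membrane.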